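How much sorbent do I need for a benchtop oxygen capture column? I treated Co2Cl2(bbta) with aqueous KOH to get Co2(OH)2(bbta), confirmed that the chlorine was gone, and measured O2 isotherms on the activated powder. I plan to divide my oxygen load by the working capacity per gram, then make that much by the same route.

**Best answer:** Secure that capacity first. KOH can generate significant Co(OH)2, dead weight that would inflate your column size. Remake the sorbent with plenty of weak base: soak the desolvated chloride three times in fresh 1 M aqueous ammonia at room temperature, allowing 24 hours and 1 mL per mg each time. Wash thoroughly with water, rinse with methanol, activate, and size the bed from new isotherms. Experience varies between labs, so check both powders for Co(OH)2 reflections near 19°, 32.5° and 38° 2θ (Cu Kα) before scaling up.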